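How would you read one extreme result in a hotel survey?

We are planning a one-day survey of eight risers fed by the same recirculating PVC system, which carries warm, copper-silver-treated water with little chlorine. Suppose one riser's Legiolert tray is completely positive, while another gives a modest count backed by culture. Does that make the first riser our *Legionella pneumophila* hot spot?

Not yet. False positives can saturate one location while another reads truly, so your culture validates only its own riser. The pattern is known from just one port on similar plumbing, so check yours. Before discarding trays, test five to ten random positive wells per riser by *L. pneumophila* qPCR. Include a spiked aliquot, diluting or purifying and repeating if it fails. Don't delay urgent protection of vulnerable guests. If wells consistently confirm, accept the high reading. If they fail while the spike amplifies, distrust it and assess that riser by plating.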